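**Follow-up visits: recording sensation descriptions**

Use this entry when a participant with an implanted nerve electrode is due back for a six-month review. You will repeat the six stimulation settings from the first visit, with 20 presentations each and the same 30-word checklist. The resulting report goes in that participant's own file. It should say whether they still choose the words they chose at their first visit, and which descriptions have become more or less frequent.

Compare the word proportions directly. Such comparisons can understate agreement between different people on where a sensation changes, since two people may mark one transition with different words. That calls for computing distances between stimuli within each person and correlating those. This report follows a single participant and asks about the words themselves, so a switch of words is exactly what it should show.

1. Present the settings in pseudorandom order, with the original instructions, and allow any number of ticks. Keeping the task unchanged makes the visits comparable, and mixing the order keeps the participant from anticipating the next setting.
2. Record unfelt trials separately and leave them out of the proportions. Otherwise, a drop in detection would look like a drop in the use of every word. Exclude a setting from the comparison if it goes unfelt on over a quarter of presentations at either visit.
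3. Build one setting-by-word table per visit, dividing each tick count by the number of felt trials. Proportions allow for the visits having different numbers of usable trials.
4. Line up the same words in both tables and calculate Pearson's r between visits for each setting. This summarizes how well the participant's pattern of choices has held.
5. Subtract the first visit's proportions from the new ones. A correlation cannot tell the clinician that "pressure" has given way to "tingling," whereas these differences show both the direction and the size of the change.
6. Plot the two visits side by side, with the felt-trial counts, so that readers can see what each proportion rests on. File the plots with a sentence for each setting naming the words that persisted, rose or fell.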